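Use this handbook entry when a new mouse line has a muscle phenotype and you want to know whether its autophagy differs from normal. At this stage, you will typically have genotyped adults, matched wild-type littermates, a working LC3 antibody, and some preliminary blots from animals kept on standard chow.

1. Test fed wild types first, giving intraperitoneal vehicle or colchicine (0.4 mg/kg) at 0 and 24 hours and harvesting at 48. Muscle LC3-II normally climbs, but some labs cannot reproduce this.
2. If it climbs, compare the colchicine-minus-vehicle increment between fed genotypes, because untreated levels cannot show turnover.
3. If it does not, or you are studying induced flux, include arms fasted during treatment, because induction may expose hidden differences. Fasts must be approved, minimal and monitored, since weight falls quickly.
4. Never chase a signal with extra drug, because 0.6 mg/kg can kill.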